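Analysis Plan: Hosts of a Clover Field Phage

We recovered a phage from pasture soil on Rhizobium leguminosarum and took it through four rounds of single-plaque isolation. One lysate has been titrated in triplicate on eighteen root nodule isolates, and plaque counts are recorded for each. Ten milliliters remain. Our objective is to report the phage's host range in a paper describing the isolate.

The usual first move would be to list every plaque-positive isolate as a host. We will defer that attribution, because repeated isolation can retain a second phage whose hosts would lengthen the list.

The primary check will be de novo assembly of reads from the remaining lysate. We will examine all well-covered contigs, read support at questionable regions, and mixed bases. Electron microscopy will supply capsid and full tail measurements from many intact particles, plotted before averaging.

If two genomes and two forms emerge, we will provisionally match them by comparing the ratio of tape measure gene lengths with the ratio of tail lengths, but only where tails differ clearly beyond scatter.

Plaques from every susceptible isolate will undergo genome-specific PCR, controlled with uninfected lawn, and host identities will be confirmed.

We will claim a single phage's range only with one genome, one form and matching plaques throughout, acknowledging that rare contaminants may be missed. Otherwise, we will attempt separation on different hosts, verify and retest. Unresolved results will be attributed to the lysate.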